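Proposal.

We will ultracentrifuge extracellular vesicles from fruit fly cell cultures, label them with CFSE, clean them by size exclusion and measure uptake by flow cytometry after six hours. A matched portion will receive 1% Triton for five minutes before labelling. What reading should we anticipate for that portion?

Review. This design counts on breaking a structure to silence it, but a resistant fraction can carry much of a signal. Collagen IV stays conspicuous in mass spectrometry after collagenase has chopped it up, probably because its ends escape digestion. Here, any large protein-bearing remnant could be stained, collected and counted as uptake, making the supposed baseline too high and true uptake look negligible.

Do not promise background. In imaging of tumour vesicles, this treatment can leave nearly the whole signal, despite low dye-only and medium-only controls. I suspect the same risk with fly material, though it needs testing. Include both controls, and compare treated and untreated eluates by particle counting, fluorescence and electron microscopy. Use the Triton portion as a blank only if neither labelled vesicles nor aggregates remain.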